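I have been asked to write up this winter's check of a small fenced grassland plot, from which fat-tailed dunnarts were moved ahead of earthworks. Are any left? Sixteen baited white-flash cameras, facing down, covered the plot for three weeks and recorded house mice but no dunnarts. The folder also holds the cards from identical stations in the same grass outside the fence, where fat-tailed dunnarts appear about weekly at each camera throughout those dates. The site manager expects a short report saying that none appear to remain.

My first question is whether this animal would show up on this equipment. I would worry if my only reassurance were the mice, or good results with a related species. That is how people go wrong with Julia Creek dunnarts, which this sort of camera can pick up about a tenth as often per night as box traps do, despite plentiful bycatch.

But I have the outside cards. They show my own species coming to the same bait and flash, in the same habitat and weather. It plainly uses these stations, so I can read the blank in the ordinary way.

I have 336 camera-nights inside. Even if a straggler produced only a tenth of the outside rate, making p about 0.014, the detection probability 1 − (1 − p)^336 would be about 99%.

I will report that none appear to remain, give that figure and its assumption, and request no extra trapping. Different groups get mixed results from these cameras, so my report will advise anyone reusing the design to check their own target's rate at an occupied site.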